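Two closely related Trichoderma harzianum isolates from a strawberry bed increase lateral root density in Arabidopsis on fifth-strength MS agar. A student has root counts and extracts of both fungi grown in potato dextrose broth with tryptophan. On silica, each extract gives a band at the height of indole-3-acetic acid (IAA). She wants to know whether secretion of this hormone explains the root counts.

Secreted IAA depends on strain, precursor and medium together. Tryptophan supplies the precursor, but a fungus that converts it in broth may yield nothing detectable in dilute MS while still stimulating roots. The counts arose on MS, so production must be measured there. Each isolate therefore needs four cultures: liquid fifth-strength MS and broth, each with and without 10 mM tryptophan. Extract these and sterile controls identically, using ethyl acetate at pH 3 in darkness.

Band height reflects mobility, which different metabolites can share. Probable IAA must therefore also turn the standard's colour with van Urk–Salkowski spray and become stronger when its precursor is supplied.

Staining does not measure hormone activity, so each extract also needs 24 hours on DR5::GUS seedlings, with solvent and IAA comparisons. Live fungus is no substitute, since it can dampen this reporter in primary root tips.

A positive MS extract makes the explanation plausible. A positive in broth alone shows working assays and capacity, leaving the explanation unsupported without excluding trace or root-induced IAA.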